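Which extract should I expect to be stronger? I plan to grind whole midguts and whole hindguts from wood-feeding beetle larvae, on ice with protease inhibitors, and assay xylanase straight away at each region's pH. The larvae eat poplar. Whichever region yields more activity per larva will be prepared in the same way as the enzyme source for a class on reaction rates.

Best answer: People will warn you about gut proteases, but cold, inhibitors and a prompt assay already address them.

Your method does merge a cavity with the tissue surrounding it. That misleads when the combined signal is attributed to just one of them. In comparisons of where wood is digested, for example, midgut wall enzymes get counted although they probably never reach the wood.

You, however, are choosing a source of enzyme for a class. Much of yours may well come from the wall, but once extracted it meets the xylan in the students' tubes and counts toward your yield.

Tentatively expect the midgut to win, perhaps by about twofold, though species vary. Grind the segments whole and use whichever gives more.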